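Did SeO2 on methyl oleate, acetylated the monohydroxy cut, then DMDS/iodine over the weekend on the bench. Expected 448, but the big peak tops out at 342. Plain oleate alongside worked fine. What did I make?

Most likely you made a mixture of allylic methyl sulfides, with methylthio replacing acetoxy and a double bond retained. The mass fits: 354 for your acetate, minus 59, plus 47, gives 342. SeO2 hydroxylates mainly at C8 and C11, and with DMDS/iodine at room temperature the resulting allylic acetates mostly undergo slow substitution, probably through an allylic cation. Plain oleate has no such leaving group, so it adds normally.

Sulfur can enter at either end of the allylic unit, so each acetate gives two overlapping positional isomers, mainly trans. Scan across the peak for 199 and 229 from the 8-acetate, and 185 and 243 from the 11-acetate. Look also for 295 and 294, from loss of methylthio and methanethiol. Smaller, later peaks may be tris(methylthio) products, mass 436, which stay minor even after several days.

To exclude 342 being a fragment of a heavier adduct, check that the peak elutes before your oleate adduct. Chemical ionization would help if that leaves doubt. Also inject the untreated acetate to check that it was intact.

These products locate only the three-carbon allylic unit, so I wouldn't assign the original double bond from them, and a shorter reaction will mostly leave unreacted acetate. Instead, heat about 0.1 mg of the unacetylated alcohol with 25 µL each of BSTFA and pyridine at 60 °C for 30 minutes. The TMS ethers weigh 384, with strong ions at 241 for the 8-hydroxy-9-ene and 285 for the 11-hydroxy-9-ene. Alternatively, the free alcohol should give mainly the normal DMDS adduct (406) after a day at room temperature, though acid hydrolysis destroys it. If you acetylated everything, sodium methoxide in dry methanol will give the alcohol back.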